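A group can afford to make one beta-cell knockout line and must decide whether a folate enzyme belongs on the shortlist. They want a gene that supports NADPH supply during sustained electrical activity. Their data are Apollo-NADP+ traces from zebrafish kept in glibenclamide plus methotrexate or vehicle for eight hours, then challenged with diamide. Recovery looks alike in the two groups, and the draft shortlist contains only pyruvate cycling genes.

Question 1. Can they exclude folate enzymes?

No. Prolonged methotrexate can hide the deficit, possibly by preventing NAD kinase from enlarging the NADP+ pool. That explanation needs direct pool measurements.

Question 2. What should they run before choosing?

They should keep eight hours of stress, add 50 µM methotrexate or vehicle for only the last hour, and include unstressed controls.

Question 3. Which outcome would put folate enzymes on the shortlist?

Anisotropy settling below baseline only in stressed, methotrexate-treated fish would do so, even with an unchanged recovery half-time.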